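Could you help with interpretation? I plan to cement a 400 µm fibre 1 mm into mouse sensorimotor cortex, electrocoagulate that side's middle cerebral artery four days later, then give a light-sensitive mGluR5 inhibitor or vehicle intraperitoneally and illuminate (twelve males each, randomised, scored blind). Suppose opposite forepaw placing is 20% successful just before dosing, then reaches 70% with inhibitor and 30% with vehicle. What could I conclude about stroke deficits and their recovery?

The implant deserves the first look, because it injures the cortex you are testing and could contribute to poor placing. A 400 µm fibre inserted 1 mm occupies about 0.13 cubic millimetres, whereas this occlusion typically destroys very roughly 5 to 20. Even allowing for surrounding gliosis and irritation from the cement, the fibre is unlikely to explain placing as poor as 20%, and both groups carry it. Testing placing just before occlusion would confirm that the deficit belongs to the stroke.

Illumination can also warm cortex and alter firing, while the injection, solvent and handling can arouse a mouse. However, your illuminated vehicle group receives all of these. Together with practice and spontaneous improvement, they yield only a 10-point gain, against 50 with inhibitor. They would have to act very differently in the presence of drug to explain that gap, which is unlikely at modest light power.

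The inhibitor itself reaches the whole body, so any activity it has in the dark could operate far from the fibre. That affects where you say it works, but leaves the treatment effect intact. Attributing the benefit to the illuminated cortex would need an inhibitor group without light, particularly as some such compounds are switched on by light and others off.

You could conclude that the inhibitor, under this illumination, improves placing after stroke by about 40 percentage points over vehicle, most plausibly through mGluR5 inhibition. If the gain appears within minutes to hours in an established deficit, it is too fast for tissue replacement or substantial rewiring. Much of the deficit would then reflect reversible dysfunction of surviving circuits. Dosing in the first hours after occlusion and testing later would leave tissue protection as another explanation, which infarct volumes would address. To claim lasting recovery, retest after the drug has cleared.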